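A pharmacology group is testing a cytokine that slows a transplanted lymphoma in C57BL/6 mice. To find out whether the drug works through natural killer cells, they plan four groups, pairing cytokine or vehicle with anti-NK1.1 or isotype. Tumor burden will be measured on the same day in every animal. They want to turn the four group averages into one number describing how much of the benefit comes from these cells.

Let B be mean log burden with vehicle and isotype. The cytokine lowers it by N through natural killer cells and by R through other routes, giving B − N − R. Protection under isotype is thus N + R.

Depletion removes N and shifts the baseline by H. The two depleted means are B + H and B + H − R, so protection is R. Subtracting the two protections recovers N.

Now suppose the lymphoma carries NK1.1. Antibody action on it lowers the depleted means by a further K₀ with vehicle and K₁ with cytokine. The subtraction yields N + K₀ − K₁. These extra terms need not cancel, because killing changes the burden that immunity must control. Four means cannot separate them from N, so a result of zero could hide a real contribution.

The design must therefore eliminate both terms. First stain the inoculum, and lymphoma from untreated mice, with the depleting clone and suitable controls. If both are negative, use the subtraction. Otherwise, delete the target from the lymphoma, and confirm preserved growth, preserved drug response and no direct antibody effect before depleting.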